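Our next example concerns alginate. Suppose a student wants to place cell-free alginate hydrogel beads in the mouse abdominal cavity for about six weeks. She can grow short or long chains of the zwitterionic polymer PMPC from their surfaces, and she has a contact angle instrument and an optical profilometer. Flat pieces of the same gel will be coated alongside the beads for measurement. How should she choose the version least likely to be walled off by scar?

She should let implantation choose. On another gel, poly(vinyl alcohol), micrometre PMPC wets perfectly but makes capsules in the mouse abdomen several times thicker than bare gel does, while nanometre PMPC prevents them at 40 days. If alginate behaves likewise, contact angle would select her worst beads. Smooth PMPC on alginate does stay largely unscarred at that site, although the gel fractures, and the role of thickness there is unsettled.

First she should profile bare, short-chain and long-chain samples wet, using one lens and scan area. If long chains make the surface severalfold rougher, she tests short ones first. If both coatings are smooth, both stay in.

"Is roughness what causes the scarring, then? Does her plan rely on that?"

It might be, because the harmful coating on poly(vinyl alcohol) is rougher, but thickness itself could be to blame. Her plan works either way, since roughness only sets the testing order. She should implant her candidates beside bare and initiator-only beads, record breakage and capsule frequency and thickness, and keep what outperforms bare alginate.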